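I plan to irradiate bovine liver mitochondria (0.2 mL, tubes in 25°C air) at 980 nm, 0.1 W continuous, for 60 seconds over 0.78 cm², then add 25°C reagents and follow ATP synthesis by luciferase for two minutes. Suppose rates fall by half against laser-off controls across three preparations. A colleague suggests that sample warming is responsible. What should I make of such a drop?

Let's put the energy budget on the board. We deliver 0.1 W for 60 seconds, or 6 J, and our sample needs about 0.84 J per degree. Even complete absorption without cooling would give only about 7°C. Water absorbs at roughly 0.5 per centimetre at 980 nm, and 0.2 mL spread over 0.78 cm² is about 0.26 cm deep. We therefore absorb around 12% and warm by roughly 0.8°C. A deeper column or extra scattering might make that about 2°C.

The laser-off tubes don't share this warming, so it won't cancel. Could it halve the rate? With rates typically doubling over 10°C, one or two degrees gives roughly a 7–15% change, and upwards. Heat injury is implausible, since these mitochondria normally work near 38°C, and they are too small to sustain local hot spots at this intensity.

We should also ask whether the readout differs between tubes, because luciferase is temperature sensitive. However, it arrives after irradiation, so it never sees the beam, and the 25°C reagents shrink the temperature difference further. A residual degree or so might shift the signal by several percent, far short of half.

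With controls held for the same time in the same tubes, we should read the drop as a real, light-induced reduction in measured ATP synthesis that bulk warming cannot reasonably explain. It doesn't identify the absorber or the affected step. A temperature reading immediately after exposure should show your colleague a rise of around 1°C.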